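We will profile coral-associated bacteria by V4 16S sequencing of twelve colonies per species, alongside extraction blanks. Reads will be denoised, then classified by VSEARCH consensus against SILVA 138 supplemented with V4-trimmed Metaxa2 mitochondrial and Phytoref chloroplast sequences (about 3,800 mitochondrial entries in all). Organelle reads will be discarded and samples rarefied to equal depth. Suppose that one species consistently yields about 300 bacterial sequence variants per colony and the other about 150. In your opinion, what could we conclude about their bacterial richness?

If this comparison turned out wrong despite clean blanks, I would look first at organelle filtering, because blanks contain no coral and cannot show whether host and bacterial reads were separated correctly.

The added mitochondrial references, some of them imperfect, could draw in real bacteria, particularly Rickettsiales and other relatives of mitochondria. To create your difference, though, they would have to remove about half the variants from one species while largely sparing the other. Consensus classification requires agreement among the best matches, and most bacteria have much closer matches in SILVA than among mitochondria. A few lost variants are plausible, but 150 per colony is very unlikely.

The reverse error is that divergent host mitochondria escape recognition, remain as unassigned reads and use up the rarefied depth in one species. That can matter in corals classified against SILVA alone, but it is precisely what your supplemented reference addresses. Leftover host sequences would also add only a handful of variants, and discarding organelles before rarefying puts the colonies on an equal bacterial footing. A glance at the unassigned fraction in each species would reveal any substantial remainder.

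The other consideration is evenness. A colony dominated by one symbiont, such as Endozoicomonas, leaves fewer reads for detecting rare taxa. This would matter if the rarefaction curves were still climbing steeply, but thousands to tens of thousands of retained reads should capture much of a community of this size. It mainly limits extrapolation to total richness.

I would conclude that the first species carries a richer detectable bacterial community, with about twice as many V4 variants per colony at equal depth under the conditions you sampled. Report it as variant richness at that depth, since variants do not map exactly onto bacterial species. A consistent twofold difference is unlikely to be a product of your classification.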